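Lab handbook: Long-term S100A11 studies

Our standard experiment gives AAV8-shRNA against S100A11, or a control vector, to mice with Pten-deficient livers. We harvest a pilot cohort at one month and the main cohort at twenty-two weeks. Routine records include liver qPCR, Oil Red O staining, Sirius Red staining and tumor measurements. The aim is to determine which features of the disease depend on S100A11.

1. Blot S100A11 and S100A10 in seven or eight pilot livers per group, using paralog-specific antibodies. This step matters most, because sustained knockdown can deplete S100A10 protein without any warning from qPCR or short cultures. The evidence is thin, so verify it in your animals.

2. Run RT-qPCR on the same livers and express all normalized values relative to controls. Protein loss alone points to a post-transcriptional effect. Loss of both suggests cross-targeting or transcriptional regulation.

3. Repeat at the endpoint, because knockdown can fade to about half within a few months. Keep going if pilot steatosis is unchanged, since improvement can take months.

4. If S100A10 falls, add a group with S100A10 alone silenced to a similar degree. Labs have mixed results on whether this improves or worsens steatosis, so determine the direction yourself.

5. Test attribution by restoring S100A10 and trying a second hairpin. Subtracting group effects is unreliable because they need not add.

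6. Report tumor number and volume separately, since they can diverge. Credit outcomes to the treatment until S100A10 is shown to be preserved or restored, because its loss may enlarge the fibrosis benefit and offset tumor protection.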